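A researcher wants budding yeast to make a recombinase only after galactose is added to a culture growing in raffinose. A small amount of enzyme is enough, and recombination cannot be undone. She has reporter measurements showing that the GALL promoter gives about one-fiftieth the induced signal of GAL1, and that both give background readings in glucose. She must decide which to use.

1. Why not simply take the weaker promoter? Weaker does not mean tighter. GALL leaks more than GAL1 in raffinose, probably because truncation splits the Gal4 site pair required for full Gal80 repression.

2. What do the glucose readings settle? They say little about raffinose, because glucose adds Mig1 repression that masks the difference.

3. How should she decide? She should measure stable, single-copy reporters in raffinose, subtract reporter-free cells grown alike, and divide by the corrected, fully induced GAL1 signal. The lower value should guide her choice, and it will probably belong to GAL1.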